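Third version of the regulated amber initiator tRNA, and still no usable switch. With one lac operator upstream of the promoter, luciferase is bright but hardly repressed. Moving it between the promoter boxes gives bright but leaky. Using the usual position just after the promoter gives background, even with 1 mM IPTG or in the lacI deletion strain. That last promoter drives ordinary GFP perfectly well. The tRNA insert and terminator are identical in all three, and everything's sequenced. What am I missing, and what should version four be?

You're probably missing that an operator just after the promoter gets transcribed. GFP mRNA tolerates the extra leader, but an initiator tRNA needs a correct 5′ end, and you can't rely on RNase P to remove the operator. Failure without LacI rules out persistent repression, while your first two versions show that the tRNA itself works.

For version four, insert a self-cleaving hammerhead ribozyme between version three's operator and tRNA. It must cut immediately before the tRNA's first nucleotide, so leave no spacer and make its 5′ arm complementary to the tRNA's first several bases. Cleavage leaves a 5′ hydroxyl, so check that your initiator tolerates this by comparing induced brightness with version two. The natural metZ or metY leader is a less certain option, as it still relies on RNase P.

To check the diagnosis, run a northern on all three induced versions, probing the mutant anticodon region. A longer band in version three supports failed processing, while no band suggests that the precursor is degraded.

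Compare the constructs across 0 to 1 mM IPTG, including a reporter-only control to define true background. Supply tetrameric LacI from lacIq, and use a lower-copy plasmid if it still leaks. Extra LacI is also worth trying on version two while you clone.

If the ribozyme isn't enough, keep version two's operator and exact transcription start, then add a strong second operator upstream. This allows repression by DNA looping without changing the RNA. Try centre-to-centre spacings near 70.5 and 92.5 bp, with a variant or two shifted by a few bases because helical phase matters.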